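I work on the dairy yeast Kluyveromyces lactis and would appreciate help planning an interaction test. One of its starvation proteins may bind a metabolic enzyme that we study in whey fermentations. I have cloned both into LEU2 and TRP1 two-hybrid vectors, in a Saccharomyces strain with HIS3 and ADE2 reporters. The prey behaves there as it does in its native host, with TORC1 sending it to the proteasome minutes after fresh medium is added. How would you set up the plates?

Most people would begin with normal dropout plates and add rapamycin if nothing grew. Both can mislead you. Fresh agar supplies the very signal that eliminates your prey. Rapamycin at 200 ng/mL may preserve it but arrests growth, and a gentler dose may not preserve it at all.

Put a proteasome inhibitor in the agar from the outset. The prey can then persist even after phosphorylation, and your present strain should still form colonies.

First, make up MG-132 at 15 mM, or 7.1 mg/mL, in DMSO. Prepare synthetic dextrose −Leu/−Trp agar to monitor growth, and −Leu/−Trp/−His and −Leu/−Trp/−Ade agars to detect binding. Keep those selections apart so that a faint interaction has a chance to show.

Once the autoclaved media reach about 55°C, give each liter 5 mL of the MG-132 solution and 0.3 mL of 10% SDS. You will have 75 µM inhibitor, 0.5% DMSO and 0.003% SDS. Be sure to include the SDS, since the compound enters normal yeast poorly. Pour comparison plates with the same solvent and detergent but no inhibitor.

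Next, adjust your test culture and the bait with positive and negative control preys to an OD600 of 1. Spot a tenfold series of each onto every plate and leave them at 30°C for three days.

Count the pair as interacting if it beats the negative control on the same selective plate and the two look alike on −Leu/−Trp. A signal confined to MG-132 plates fits with turnover having concealed the interaction. If controls are sickly, consult the comparison plates, and cut the dose if the inhibitor is to blame.

Experience with this recipe is narrow, so regard the amounts as provisional. Before reporting no binding, show on a western blot that treatment increases the prey. It will not repair low expression, a wrongly oriented fusion or loss through the vacuole. Finally, back up a hit with an in vitro binding assay, as MG-132 affects many proteins.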